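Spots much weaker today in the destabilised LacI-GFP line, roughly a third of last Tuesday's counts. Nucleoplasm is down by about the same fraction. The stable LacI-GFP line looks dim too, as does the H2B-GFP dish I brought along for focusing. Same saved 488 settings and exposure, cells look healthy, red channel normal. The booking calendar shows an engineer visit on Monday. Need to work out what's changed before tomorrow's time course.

The microscope's green channel has most likely changed during Monday's visit. Three different GFP samples are dim, and spots and nucleoplasm fell together, which points away from the biology.

My first bet is less 488 light reaching the sample, through poor fibre coupling, a recalibrated laser or an added attenuator. The same saved percentage needn't give the same power. Next is the detection side, such as a swapped emission filter or dichroic, or a preset now pointing to the wrong filter position. Normal red makes a shared camera or objective fault unlikely.

Ask the facility today what the engineer touched, and measure 488 power at the objective against their last record. Low power means the excitation path needs realigning or recalibrating. If power is normal, check the filters actually in place and compare last Tuesday's metadata, including green channel gain and binning. Without a meter, try your H2B-GFP dish on another microscope you've used for it before.

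If it can't be fixed by tomorrow, you can compensate for low excitation by raising the laser until H2B-GFP matches earlier counts. Avoid that for a detection fault, since tripling the light adds bleaching and phototoxicity, and move microscopes instead. Either way, run a short bleaching test and don't pool raw intensities with last week's.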